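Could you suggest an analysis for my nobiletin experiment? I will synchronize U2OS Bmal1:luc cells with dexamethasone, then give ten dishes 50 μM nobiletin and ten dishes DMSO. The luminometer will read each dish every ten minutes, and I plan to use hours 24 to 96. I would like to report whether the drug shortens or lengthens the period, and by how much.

Use one damped cosine fit, and specify it before you record.

The choice of estimator becomes a concern when a weak rhythm is analyzed over only three cycles. In MCF7 cells with your reporter, drug and dose, troughs can indicate a shorter period while falling crossings indicate a longer one. Such traces call for a rhythmicity test and a comparison of several estimators. You are using U2OS cells, though. Their reporter rhythms are strong and regular, and that significant reversal does not appear in them, so the extra comparison is unnecessary.

Subtract a 24-hour moving average from each trace and smooth over 3 hours. Fit the damped cosine over your planned window, with identical settings for all dishes, and look over the fits as you normally would. Take one period per dish and calculate the nobiletin mean minus the DMSO mean. Test that difference with 10,000 permutations of the dish labels.

Report the difference in hours with a confidence interval. If it is significant, call a positive value lengthening and a negative value shortening.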